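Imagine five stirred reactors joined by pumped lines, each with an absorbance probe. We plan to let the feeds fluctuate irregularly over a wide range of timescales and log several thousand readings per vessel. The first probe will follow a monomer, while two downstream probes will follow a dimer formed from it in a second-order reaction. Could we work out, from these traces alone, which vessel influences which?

Think about what second order means. The rate goes as concentration squared, so one source may have two quadratic links. That should send you to partial mutual information on mixed embedding, or PMIME.

Why not just use partial directed coherence, PDC, and accept losing those two arrows? You could lose the whole diagram. In a computer model with five channels and pink noise, that arrangement makes PDC draw many arrows that don't exist, and phase-shuffled surrogates don't weed them out. PMIME gets close to the right answer. Now, labs have not all seen the same thing, and how far this reaches into reactors is open. So we will check.

First, run PMIME. For each vessel, it selects the past readings that best inform the next one, then scores what each other vessel uniquely contributes. Use nearest-neighbour estimates. Look back 5 samples, or further if transit takes longer. Draw an arrow for every score above zero.

Second, run PDC against 100 phase-shuffled surrogates at p < 0.05. Is its picture crowded and very different? That hints at nonlinearity, but it is no proven test.

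Third, simulate about 100 runs with known plumbing, matching our five channels, record length and spectra. Give one source two quadratic links, as strong as the chemistry allows, and make an entirely linear control. Count the arrows each method invents and misses.

Fourth, choose. If PDC hardly invents any in either version, keep it for linear links. If it invents many, standardise the channels and try iterative amplitude-adjusted surrogates. That may or may not help, so adopt it only when false arrows become rare and real linear ones remain.

If both methods fail, or the nonlinear coupling acts only within frequency bands, where PMIME struggles, say that the network is unresolved. Otherwise, when PDC can't be rescued, go with PMIME.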